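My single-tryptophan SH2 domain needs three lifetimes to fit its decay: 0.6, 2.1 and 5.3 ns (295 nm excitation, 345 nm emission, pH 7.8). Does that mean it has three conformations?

No, not by itself. Most single-tryptophan proteins need two or three lifetimes, and yours are typical. Even free tryptophan needs two at neutral pH.

The usual explanation is side-chain rotamers, which place the indole at different distances from quenchers, such as backbone carbonyls, within one protein fold. Relaxation of the surrounding protein and water can also contribute, and three exponentials may simply approximate a continuous distribution.

To distinguish these, collect decays every 10 nm from 320 to 390 nm at the magic angle, with at least 10,000 peak counts, a fresh instrument response and a buffer blank. Fit them globally. Shared lifetimes with positive amplitudes are consistent with rotamers, while a negative amplitude at the red edge points to relaxation. Try a lifetime distribution too, since an equally good fit means the data don't establish three discrete states.

Occasionally a tyrosine ionizes near pH 8, and the resulting tyrosinate absorbs at 295 nm and emits near 345 nm. If you plan to assign individual components, check that a tryptophan-to-phenylalanine mutant gives negligible emission under the same conditions.

If you suspect real conformational exchange, titrate in a phosphopeptide ligand. Shifting amplitudes with steady lifetimes suggest changing populations, though you would need something like NMR relaxation dispersion to show that more than the side chain moves. Otherwise, report the three components and their amplitude-weighted mean without assigning structures.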